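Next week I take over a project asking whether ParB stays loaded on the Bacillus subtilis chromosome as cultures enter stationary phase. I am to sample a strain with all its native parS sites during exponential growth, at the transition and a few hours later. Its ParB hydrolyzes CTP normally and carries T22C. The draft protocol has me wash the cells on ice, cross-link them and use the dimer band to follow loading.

Even my exponential sample would look unloaded this way. Normal ParB gives hardly any gate dimer in chilled cells while clearly enriched near parS, so a faint band later could not show that it had left. Switching to a hydrolysis mutant won't help me, because those cross-link strongly even without strong parS sites. I need to measure where the protein is. At each stage I will run anti-ParB ChIP-qPCR at parS, its flanks and a distant locus, cross-check by imaging foci, and report whether local enrichment persists.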